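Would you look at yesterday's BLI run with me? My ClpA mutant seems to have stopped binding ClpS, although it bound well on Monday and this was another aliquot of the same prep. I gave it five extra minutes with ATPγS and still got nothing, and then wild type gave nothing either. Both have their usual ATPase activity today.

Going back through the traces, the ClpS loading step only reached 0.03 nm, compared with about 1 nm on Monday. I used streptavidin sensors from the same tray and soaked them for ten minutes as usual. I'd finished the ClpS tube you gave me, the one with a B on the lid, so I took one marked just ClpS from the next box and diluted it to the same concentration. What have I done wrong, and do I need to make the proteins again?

You almost certainly loaded unbiotinylated ClpS, and I don't think you need to remake anything. The B very likely means biotinylated, and plain ClpS won't be captured by streptavidin. That explains the 0.03 nm loading: with essentially no ClpS on the sensor, neither ClpA had anything to bind, however long it spent with ATPγS. Their normal ATPase activities are reassuring too. It's an easy swap to make when the labels differ by one letter.

Here's what I'd do next:

- Check the box list or prep notes to confirm what B means, and look for another B aliquot.
- Load it on a fresh sensor at Monday's concentration, beside a second sensor in the plain ClpS. About 1 nm for B and almost nothing for plain settles it in minutes, without using any ClpA.
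- If that works, repeat Monday's protocol with wild type and mutant, including an unloaded reference sensor to check for nonspecific ClpA binding.
- If the B aliquot also fails, try fresh buffer and a new sensor tray, ideally with another biotinylated protein as a control.

If there's no B stock left, you can label some of the plain ClpS, preferably by the original method so that the runs stay comparable. An AviTag construct needs BirA. For chemical labelling, exchange into PBS or HEPES at about pH 7.5, since Tris competes for the reagent, and add roughly one NHS-PEG4-biotin per ClpS for 30 minutes at room temperature. Desalt thoroughly, because leftover biotin blocks the sensors and would give you the same flat loading trace. Check the new batch against wild-type ClpA first.

Record yesterday's run as a loading failure, which says nothing against Monday's result for your mutant. Next time, watch the loading step live and stop if it hasn't started climbing within a minute, and write "biotin" in full on any new tubes.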